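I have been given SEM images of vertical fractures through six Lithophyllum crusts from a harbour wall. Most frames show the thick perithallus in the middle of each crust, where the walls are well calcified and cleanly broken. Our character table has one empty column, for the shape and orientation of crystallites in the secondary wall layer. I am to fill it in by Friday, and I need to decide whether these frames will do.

A hasty score could mix up the wall layers, entering the granular lumen lining or edge-on primary plates as secondary crystallites. Edge-on plates do resemble rods, but they follow the cell outline, whereas secondary rods stand radially.

Do I also need a different tissue? That worry arises when scoring primary crystallites, which often look ragged or granular in the perithallus even when the hypothallus has regular rhomboids. Labs have had mixed results on that contrast, so I would check both tissues in our crusts if primary shape were ever requested.

My column is for the secondary layer, however. Ragged primary plates do not enter into that score, so I have no reason to go looking for hypothallus. The existing frames will do.

I will find cleanly broken walls, pick out the layer between the outermost primary material and the lumen lining, and note its crystallite shape and orientation. After confirming this in several cells per crust, I will fill in the column and give the tissue as perithallus.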